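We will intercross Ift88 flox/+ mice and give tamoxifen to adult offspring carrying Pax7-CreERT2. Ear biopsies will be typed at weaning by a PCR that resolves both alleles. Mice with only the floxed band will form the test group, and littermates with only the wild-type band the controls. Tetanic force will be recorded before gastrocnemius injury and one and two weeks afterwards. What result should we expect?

Littermate controls can conceal an effect if they share part of the treatment, much as a supposedly inert mirror-image sugar can mimic glucose in worms. Here the risk would come from Cre-positive heterozygotes, since losing one Ift88 copy can reduce ciliation and regeneration. But heterozygotes give two bands, so your rule admits none. Expect knockouts to recover less force, with the difference undiluted, and proceed as drafted.

1. Assign the mice by their bands and give both groups tamoxifen.
2. Record force before injury and on days 7 and 14.
3. Normalise to each animal's baseline and compare the groups directly.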